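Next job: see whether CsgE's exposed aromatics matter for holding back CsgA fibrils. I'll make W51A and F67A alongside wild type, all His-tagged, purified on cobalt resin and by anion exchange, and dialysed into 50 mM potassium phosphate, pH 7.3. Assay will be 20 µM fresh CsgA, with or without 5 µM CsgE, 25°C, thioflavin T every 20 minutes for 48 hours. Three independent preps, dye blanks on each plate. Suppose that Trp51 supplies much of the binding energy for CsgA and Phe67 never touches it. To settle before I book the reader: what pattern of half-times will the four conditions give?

At one CsgE per four CsgA molecules, inhibition should depend on how effectively CsgE engages CsgA or its early assemblies. Removing a major binding contact should weaken that inhibition, whereas removing an uninvolved side chain should leave it intact, provided the preparations are otherwise comparable.

One possible difference is folding. An alanine substitution could destabilise CsgE or shift its oligomeric state, making F67A look like a contact mutant. However, exposed side chains usually contribute modestly to stability, and a substantial fraction of the protein would have to become inactive at 25°C to erase inhibition. That is possible but is not the likeliest outcome. Similar circular dichroism spectra and size-exclusion profiles would support attributing the W51A effect to a lost contact.

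Another difference is concentration, if it is measured at 280 nm. W51A lacks one of only a few tryptophans, so using the wild-type extinction coefficient would deliver roughly 40% too much protein, while F67A would be essentially unaffected. This error would not cancel, but it would only slightly mask the tenfold or greater affinity loss expected from removing a major contact. Sequence-specific coefficients remove it. The tag, buffer and dye are shared, and half-times taken relative to each curve's own plateau are fairly insensitive to differences in brightness.

The expected order is therefore CsgA alone fastest, W51A close to it or modestly delayed, and wild type and F67A much slower and similar to each other. CsgA alone should reach half-maximum within roughly several hours, depending on agitation and residual seeds, so all four conditions should share one fresh CsgA batch within each run. The 48-hour booking at 20-minute intervals is suitable. If wild type and F67A have not plateaued by then, their half-times should be reported as lower bounds rather than obtained by normalising unfinished curves.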